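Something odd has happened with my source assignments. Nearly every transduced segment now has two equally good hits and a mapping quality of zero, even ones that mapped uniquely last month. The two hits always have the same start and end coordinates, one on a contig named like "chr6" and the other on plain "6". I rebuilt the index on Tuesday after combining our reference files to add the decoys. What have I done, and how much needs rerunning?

You've almost certainly put two copies of the genome into the reference, one with UCSC names (chr6) and one with Ensembl or NCBI-style names (6). Most likely the file you added for the decoys was a complete genome plus decoys. The aligner now finds two identical placements and correctly gives a mapping quality of zero. Your underlying data are fine.

To confirm, run samtools faidx on the combined FASTA and look for pairs of contigs with the same length. Then run samtools dict and compare the M5 checksums for chr6 and 6. Matching checksums settle it, although differences in hard masking can give duplicate chromosomes different checksums.

Rebuild from the exact reference you used last month, adding only the decoy contigs for that build, so that the names still match your annotations. Check for duplicated mitochondrial and unplaced sequences too, and leave out any newly introduced alternate haplotypes, which can also depress mapping quality. A ready-made no-alt analysis set with decoys is a good alternative if its build and names match. Save it under a new filename and regenerate the aligner index, .fai and dictionary, so that nothing stale gets picked up.

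Rerun every alignment made against Tuesday's index and everything downstream of it, including any other projects that share it. The affected BAMs will list both chr6 and 6 in their headers, which you can see with samtools view -H. If you only mapped the transduced segments, that means just remapping them and reassigning sources. If you also aligned whole-genome reads, redo those and the insertion calls, because mapping quality filters will have silently discarded evidence. Deleting or renaming the duplicate hits won't restore the scores. Earlier results remain valid, though I'd remap any you need to compare directly.

Before the full rerun, test a few dozen segments that mapped uniquely last month. Nearly all should return to their old positions with high mapping quality.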